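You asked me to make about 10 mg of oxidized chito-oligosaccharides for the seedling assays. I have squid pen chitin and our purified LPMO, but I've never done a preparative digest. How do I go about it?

I would digest 1 g of chitin in 100 mL, which should leave a comfortable margin over 10 mg after cleanup. Run a 1 mL pilot first to check the yield. Use deproteinized beta-chitin milled to below about 0.5 mm. If yours is still raw pen, treat the powder with 1 M NaOH overnight at room temperature and wash it to neutrality.

Suspend the chitin in 10 mM ammonium acetate, around pH 6, in a sterile 500 mL flask to allow plenty of air. Add copper-loaded, desalted LPMO to 1 µM, let it bind for 30 minutes, then start with 1 mM fresh ascorbic acid. Shake at 200 rpm and 30 to 37 °C for 24 hours, checking the pH after each addition. Leave out azide, which would harm the seedlings. If the pilot stalls early, split it and compare fresh enzyme alone, ascorbate alone, both and neither. On cellulose, enough reductant can remain for enzyme alone to restart the reaction, and adding ascorbate with it can lower the yield, probably through peroxide damage. Chitin may differ, so scale up whichever works best.

Spin down the solids and save them, since a second digest is the easiest way to get more. Pass the supernatant through a rinsed 10 kDa filter to remove enzyme, then load it onto a conditioned graphitized carbon cartridge with 1 to 2 g of sorbent. Wash with water and elute with 50% acetonitrile containing 0.05% TFA, keeping every fraction until you have located the products. Evaporate the solvent and freeze-dry twice from water. Without carbon cartridges, concentrate the filtrate and desalt on Bio-Gel P-2.

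Confirm the products by MALDI and quantify them by HPLC against oxidized standards if available, because residual salt and water inflate the weight. Expect a mixture of aldonic acids, mostly four to eight sugars long, and store it in aliquots at −20 °C.

Take a reaction without enzyme through the whole procedure as your mock treatment for the seedlings. Include ordinary chito-oligosaccharides of similar length too, since they trigger plant defences themselves and we need to see what the oxidation adds.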